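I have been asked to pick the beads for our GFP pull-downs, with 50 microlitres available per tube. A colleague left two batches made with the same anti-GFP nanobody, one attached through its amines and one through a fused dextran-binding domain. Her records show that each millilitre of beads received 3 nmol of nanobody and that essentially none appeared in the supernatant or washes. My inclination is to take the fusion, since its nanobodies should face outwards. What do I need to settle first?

Records like these come from offering beads a known amount of ligand and subtracting whatever stays unbound. I would worry if the fusion had filled its support early and left much of the dose behind, because low density can outweigh good orientation. Here both supports retained the full 3 nmol/ml, giving me 0.15 nmol per tube either way. Capacity is that amount multiplied by the GFP bound per nanobody, so only the working fraction differs. Orientation should improve that fraction. I will go ahead with the fusion beads.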